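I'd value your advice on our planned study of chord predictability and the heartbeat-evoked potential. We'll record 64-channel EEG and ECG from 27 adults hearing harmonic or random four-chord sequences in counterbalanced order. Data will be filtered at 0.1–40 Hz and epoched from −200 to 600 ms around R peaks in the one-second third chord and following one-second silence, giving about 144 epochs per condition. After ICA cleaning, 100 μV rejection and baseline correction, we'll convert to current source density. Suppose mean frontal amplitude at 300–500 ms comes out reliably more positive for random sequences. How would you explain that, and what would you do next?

My working explanation would be that chord predictability changes cortical processing around each heartbeat, perhaps by shifting attention between the sounds and bodily signals. The greater positivity alone wouldn't tell us which condition gets more inward attention, because polarity depends on source orientation.

My first thought is whether this could be the heart's own field, since it is locked to the R peak and survives averaging. But it would have to differ between conditions, and these are the same people listening to brief chord sequences in counterbalanced order, so I'd expect very similar cardiac waveforms. Your window is also well clear of the QRS complex, although it catches the end of the T wave. ICA can remove much of that field, and current source density strongly suppresses the broad gradients produced by a distant source. What remains should be small and largely shared, so I don't think it is a likely explanation.

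Next I'd put the ECG you already have through the same averaging and report it with the interbeat intervals, expecting little difference. Then I'd establish how specific the effect is to heartbeats by repeating the analysis with surrogate R times drawn from the same chord and silence periods. An effect exceeding the surrogate distribution would separate it from slow responses to the chords themselves. After that, I'd test the attention account directly by crossing predictability with instructions to attend to the heart or the music.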